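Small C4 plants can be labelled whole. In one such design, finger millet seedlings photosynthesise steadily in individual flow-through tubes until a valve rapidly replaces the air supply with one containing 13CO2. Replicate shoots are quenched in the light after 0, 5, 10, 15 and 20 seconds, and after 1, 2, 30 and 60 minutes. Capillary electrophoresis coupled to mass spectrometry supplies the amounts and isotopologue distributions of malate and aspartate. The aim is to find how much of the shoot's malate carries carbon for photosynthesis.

The final extent of labelling sets only an upper bound on this pool. Like a single leaf, a shoot probably contains photosynthetic malate that labels in seconds, other malate that labels in minutes, and stores that barely label. Even a flat, reproducible plateau adds the first two together. To separate them, time malate against aspartate, which shares its oxaloacetate precursor and is almost entirely active in leaves.

1. Express the unlabelled form (m0) of each compound as a percentage of its total in each shoot.
2. Verify that aspartate m0 declines in one phase towards zero, typically passing below 10–20% within two minutes. Substantial inactive aspartate would inflate the estimate.
3. Plot malate m0 (y) against aspartate m0 (x), keeping each shoot as a separate point.
4. **Fit y = a + bx to the first 20 s only.** Inspect the residuals to confirm that this window is linear, since later samples can bring in slower pools.
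5. **Calculate the active percentage as 100 − a**, with its confidence interval. The intercept represents malate left unlabelled at complete aspartate labelling, so an intercept of 82 would mean 18% is active.
6. For total malate T, calculate the active amount as T × (100 − a)/100. To follow that pool's labelling, subtract T × a/100 from the m0 amount, keep the m1–m4 amounts unchanged, and recalculate percentages.
7. Check that corrected m0 nears zero by about two minutes and that m1 peaks around 75–90%. Later negative m0 values are expected and do not describe photosynthesis. Early agreement with aspartate is built in and provides no validation.

The method underestimates the pool if active malate turns over more slowly than aspartate. Its pool sizes lack independent confirmation, and laboratories report mixed results. Calculate 100 minus the 30–60 min malate m0 as well, and compare the estimates for each species and condition. They may be close, or differ twofold or more.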